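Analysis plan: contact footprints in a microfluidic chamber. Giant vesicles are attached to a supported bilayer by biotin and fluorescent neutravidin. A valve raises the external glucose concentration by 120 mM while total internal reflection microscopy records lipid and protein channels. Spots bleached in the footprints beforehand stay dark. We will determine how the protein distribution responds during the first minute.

Photobleaching reports only thermal motion, so bonds that show no recovery can still move under load. Water blisters opening in the contact stretch bonds and drive them toward close contact far harder than diffusion does. We therefore expect dark holes in an evenly bright footprint, without prominent rims.

Lifted membrane also dims in an evanescent field, so darkness alone cannot establish displacement. Our primary outcome will be total linker signal.

1. We will outline the footprint and holes in each frame, beginning before the valve switches.
2. We will match holes to raised membrane in the lipid channel.
3. We will integrate background-subtracted neutravidin intensity over the adhered area, correcting for bleaching with unshocked vesicles.
4. We will compare the fold change in brightness between holes with initial area divided by remaining adhered area. Footprint expansion may keep both near one.

A steady total will support displacement of intact bonds, while a decline will suggest breakage. Evidence for conservation is limited, so we will test each vesicle. Later frames will be analysed separately, because budding and breakage can follow within minutes.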